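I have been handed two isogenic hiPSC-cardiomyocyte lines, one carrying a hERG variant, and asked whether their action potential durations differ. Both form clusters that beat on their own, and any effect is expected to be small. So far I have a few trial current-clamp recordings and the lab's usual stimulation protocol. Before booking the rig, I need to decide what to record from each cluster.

My instinct is to pace everything, since that controls rate. But altered hERG deactivation could shift late-diastolic voltage, and a stimulus arriving before that shift develops could hide the APD difference. I will therefore prespecify both spontaneous and paced APD90, testing each at 0.025.

I will record 1–2 minutes of spontaneous beating without holding current, then pace at 1 Hz for about a minute, going slower where intrinsic beating allows. Faster rates selectively lose long-APD clusters, so those stay secondary, with capture fractions reported.

For each condition, I will average at least ten consecutive stable beats for APD20, APD90, cycle length, maximum upstroke velocity and take-off potential, the voltage just before the upstroke or stimulus. The most negative diastolic voltage could miss the shift.

What if only spontaneous APD differs? Rate is an unlikely cause if the longer-APD line beats at least as fast. Otherwise, I will compare overlapping cycle lengths. The diastolic explanation is inferred from limited evidence, so I will measure hERG deactivation before claiming it.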